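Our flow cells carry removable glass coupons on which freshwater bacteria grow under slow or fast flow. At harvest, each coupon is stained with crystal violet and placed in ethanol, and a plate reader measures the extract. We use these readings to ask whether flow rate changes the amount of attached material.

1. Keep and drain every coupon. Films grown differently may retain different amounts of dye in ethanol, so precise, matching readings can hide unequal staining.
2. Immerse each for one hour in 10% (v/v) acetic acid, matching the ethanol volume, to release leftover dye. Include colorless coupons, because appearance is not a measurement.
3. Read equal aliquots at 570 nm against acetic acid, because well volume sets path length.
4. Compare flow rates for both extracts before accepting a match. Report them separately unless you have calibrated each solvent, since solvent affects absorbance.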